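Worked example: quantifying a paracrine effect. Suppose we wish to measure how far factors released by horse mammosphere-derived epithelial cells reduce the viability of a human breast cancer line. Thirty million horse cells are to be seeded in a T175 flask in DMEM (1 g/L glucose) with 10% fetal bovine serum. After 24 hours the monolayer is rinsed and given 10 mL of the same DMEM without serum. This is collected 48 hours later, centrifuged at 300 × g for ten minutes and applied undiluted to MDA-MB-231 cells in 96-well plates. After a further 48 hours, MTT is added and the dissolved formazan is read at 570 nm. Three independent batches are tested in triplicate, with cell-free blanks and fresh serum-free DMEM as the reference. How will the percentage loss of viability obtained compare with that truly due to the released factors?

It is tempting to attribute the whole fall in MTT signal to released factors. That requires the conditioned medium to nourish the cancer cells as well as the fresh reference does, so we should check the glucose budget.

Ten millilitres at 1 g/L contains about 55 µmol of glucose. At a rough consumption of 0.1 pmol per cell per hour, thirty million cells would use about 140 µmol in 48 hours. Even at a third of that rate, most would be gone. Glutamine will also fall and lactate will accumulate, and centrifugation corrects none of this.

The highly glycolytic MDA-MB-231 cells then spend two days in undiluted spent medium while the reference cells receive a full supply. Starvation lowers both cell number and MTT reduction per cell, and replicates merely reproduce the bias.

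The measured loss will therefore overstate the paracrine effect, probably substantially, and could be large with no inhibitory factor present. To obtain the true figure, condition with fewer cells in more medium, then match glucose, glutamine and pH to the reference.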